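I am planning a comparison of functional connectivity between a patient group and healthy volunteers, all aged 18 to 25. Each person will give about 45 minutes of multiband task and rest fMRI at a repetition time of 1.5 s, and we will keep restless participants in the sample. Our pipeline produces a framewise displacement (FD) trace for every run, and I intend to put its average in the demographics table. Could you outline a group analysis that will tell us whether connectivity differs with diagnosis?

Build the analysis around a fuller description of motion than that average. In young adults scanned this way, overall magnitude accounts for only about half the variance across FD features. Spikiness, frequency content and autocorrelation form further reproducible dimensions, so patients and volunteers could have equal mean FD and still move differently.

1. For every run, calculate the mean, median, standard deviation, skewness and log maximum of FD. Fit a gamma distribution and keep its shape and log scale.
2. Apply a maximal overlap wavelet transform. Record the fraction of variance at 0.01–0.08 Hz, and the log ratio of variance above 0.08 Hz to variance at 0.005–0.01 Hz.
3. Obtain the three Hurst estimates, which describe temporal persistence, from MATLAB's wfbmesti.
4. Average each of the twelve features over a person's runs. Use all the runs, because spectral and Hurst values are much less consistent than mean FD.
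5. Standardize the features across participants and run principal component analysis. Keep about five components, which capture nearly all the variance.
6. Compare patients with volunteers on the features and component scores, and test whether these predict connectivity beyond mean FD.
7. Estimate the diagnosis effect with mean FD as the only motion covariate, and again with the component scores added.

The last two steps decide what you can claim. Whether the extra dimensions bias connectivity is unsettled, and the larger model has not been shown to remove more bias. It could also take away real variance related to diagnosis, so a shrinking effect would not prove an artifact.

Publish both estimates. If no extra association appears and the effect holds steady, treat mean FD as adequate. If the effect changes appreciably, describe it as sensitive to motion adjustment.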